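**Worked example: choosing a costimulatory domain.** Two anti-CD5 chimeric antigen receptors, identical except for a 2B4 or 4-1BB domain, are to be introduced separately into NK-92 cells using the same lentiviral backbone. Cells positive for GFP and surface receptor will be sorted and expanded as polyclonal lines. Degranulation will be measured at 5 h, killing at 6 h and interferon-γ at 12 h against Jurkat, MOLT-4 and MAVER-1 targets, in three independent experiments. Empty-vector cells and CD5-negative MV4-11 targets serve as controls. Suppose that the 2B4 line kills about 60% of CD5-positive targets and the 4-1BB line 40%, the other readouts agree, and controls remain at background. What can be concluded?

I first want to know whether anything besides the costimulatory domain could produce this gap. Fratricide comes to mind, because anti-CD5 receptors can make T cells attack one another and become exhausted during expansion. NK-92 cells lack CD5, however, so that mechanism has no antigen to work on here.

Next I wonder whether one line is simply more active, or carries more receptor. Polyclonal expansion averages out integration effects, and both lines share a backbone and were sorted for surface expression. Sorting doesn't guarantee equal receptor density, so I would compare the staining intensities. Still, explaining a 1.5-fold killing advantage across three targets would probably require a substantial mismatch, and nothing suggests one. Background killing of MV4-11 also argues against indiscriminate activation, while the empty-vector result shows that native NK-92 activity doesn't explain the response.

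The direction makes biological sense to me. 2B4 is a native NK activating receptor that signals through SAP and promotes rapid degranulation and cytokine release, which matches the agreement among the readouts. Any survival benefit from 4-1BB would emerge over days or weeks, so these assays leave that question open.

I conclude that both receptors direct NK-92 cells against CD5-positive targets, and that the 2B4 version gives stronger short-term activity in vitro, with about 60% versus 40% killing under these conditions. I would take the 2B4 construct forward, with persistence and tumour control in vivo as the next things to test.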